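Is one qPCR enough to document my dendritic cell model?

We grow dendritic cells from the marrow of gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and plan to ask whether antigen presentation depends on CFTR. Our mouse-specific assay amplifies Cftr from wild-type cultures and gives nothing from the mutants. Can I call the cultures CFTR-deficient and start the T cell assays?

Not yet, because your primers cannot see human CFTR. Macrophages from this strain express the supposedly gut-restricted transgene. Whether your dendritic cells do needs testing, and if they do, normal presentation would not show that CFTR is unnecessary.

Add a human CFTR assay on DNase-treated RNA from purified dendritic cells, with CFTR-positive human epithelium and reactions lacking reverse transcriptase as controls. Check protein using an antibody that recognizes both species. Call the cells deficient only if both forms are absent. Better still, start with null donors that lack the transgene.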